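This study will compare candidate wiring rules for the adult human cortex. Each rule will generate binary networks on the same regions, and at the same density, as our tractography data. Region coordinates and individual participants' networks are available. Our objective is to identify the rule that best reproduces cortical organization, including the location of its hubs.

Measure long-range accuracy separately from max(KS), the largest distributional gap across degree, clustering, betweenness and edge length. For every candidate, we will report recovery (shared edges divided by empirical edges) below 30 mm, at 30–90 mm and beyond 90 mm, alongside nodal degree rank correlation. This is necessary because length-matched rewiring raises max(KS) more for short edges, whereas rewiring long edges does more to relocate hubs. We will therefore interpret low scores mainly as short-range agreement, and base conclusions about hubs on long-edge recovery and degree correlation.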